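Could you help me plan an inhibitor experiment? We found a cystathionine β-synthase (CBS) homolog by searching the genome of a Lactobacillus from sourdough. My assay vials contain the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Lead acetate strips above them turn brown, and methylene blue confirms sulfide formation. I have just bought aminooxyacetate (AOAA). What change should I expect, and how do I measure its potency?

Most people would add increasing amounts of AOAA and read lighter strips as inhibition, and that is the right approach here.

That reading can fail in bacterial cultures, where an apparent CBS is often the cysteine synthase CysK. CysK consumes sulfide using O-acetylserine, so inhibiting it while another enzyme produces sulfide can increase release. Your vials contain one purified protein that demonstrably makes sulfide, with no O-acetylserine and no second enzyme. There is no such sink to block, so expect inhibition to lower H₂S.

1. Run an untreated time course at two or three protein concentrations. Choose conditions where sulfide accumulates linearly with time and enzyme amount.
2. Prepare fresh AOAA at the assay pH. Make a broad dilution series around 50 μM, such as 0.5 μM to 1 mM, plus a vehicle control.
3. Preincubate enzyme and inhibitor for a fixed period. Hold added pyridoxal phosphate constant, because the free cofactor reacts with AOAA and can shift its apparent potency.
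4. Start the reactions with cysteine and homocysteine, and seal the vials immediately. Use equal volumes, independent replicates and blanks without enzyme.
5. Use strips for a visual check and quantify parallel vials by methylene blue. Prepare sulfide standards in the same mixture without enzyme, with and without the highest AOAA dose, to check for interference.
6. Subtract the blanks and calculate percent inhibition = 100 × (1 − treated rate/control rate). Fit inhibition against log concentration to obtain the IC50, extending the range if needed.

Report the IC50 with the substrate concentrations, cofactor concentration and preincubation time. A dose-dependent decline can be read directly as inhibition of this protein's sulfide production.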